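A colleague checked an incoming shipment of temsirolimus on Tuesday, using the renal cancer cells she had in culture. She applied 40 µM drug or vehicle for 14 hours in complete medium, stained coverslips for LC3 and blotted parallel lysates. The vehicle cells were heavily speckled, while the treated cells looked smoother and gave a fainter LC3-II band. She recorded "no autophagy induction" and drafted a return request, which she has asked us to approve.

Do not return the shipment yet, because active drug could look exactly like this. Autophagy both makes and destroys LC3-II, whose level is roughly the formation rate divided by the clearance rate constant. Speckled controls suggest high basal flux, which complete medium does not rule out. If the drug speeds clearance more than formation, the signal drops. Repeat the check as follows.

1. Most importantly, establish the direction with a trusted batch at the same dose and time, holding medium and subconfluent density constant. Evidence for clearance comes from one line at a high dose, and other cells, other doses or earlier sampling may give a rise.
2. For each batch, compare vehicle, drug, 40 µM chloroquine and drug plus chloroquine. Monitor viability, as the combination can kill cells by 18 hours.
3. Fix in methanol, score at least 200 cells per condition, and report the percentage with more than 20 puncta.
4. Blot for LC3-II relative to actin and phospho-S6 relative to total S6. Judge phosphorylation without chloroquine, which can partly restore it.
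5. Set limits from treated-to-vehicle ratios in at least three independent reference runs. There is no universal size of decrease.
6. If the reference clears LC3, accept the shipment when the punctate fraction and LC3-II both fall below vehicle and within the reference range, chloroquine prevents the fall, and phospho-S6 is lost. Quarantine and retest if LC3 is unchanged or higher. Discard any run in which the reference fails or chloroquine alone causes no accumulation.

A fall by itself could also mean reduced formation or cell loss. To claim increased formation, look for more LC3-II with the combination than with chloroquine alone. Use the blot for this, because the punctate percentage saturates. Finally, passing at a saturating dose shows only activity. Potency needs a dilution series with a phosphorylation readout.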